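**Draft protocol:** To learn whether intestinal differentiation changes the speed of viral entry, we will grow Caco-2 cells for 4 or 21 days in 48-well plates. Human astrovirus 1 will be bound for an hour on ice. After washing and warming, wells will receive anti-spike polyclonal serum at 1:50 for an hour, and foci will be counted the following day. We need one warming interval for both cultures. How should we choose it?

**Comments:** This design infers a physical event from loss of sensitivity to a reagent. A time obtained that way belongs partly to the reagent, and cannot be deduced from the order of biological steps.

It would be natural to argue that uptake precedes genome release, whose half-time is about 43 minutes, and choose twenty. Both cultures could then give so few foci that a real difference would be missed.

Half-escape for this virus actually takes about an hour with a monoclonal and two with polyclonal serum. The reason is unsettled, and these are only starting estimates, so measure your own:

1. Fix the serum lot, dilution, exposure time and temperature.
2. Warm the younger cultures for 0, 30, 60, 120, 180 and 240 minutes, continuing if counts are still rising.
3. Confirm that serum at time zero leaves almost no foci.
4. Divide counts by those without serum, and interpolate the time giving 0.5.
5. Compare both culture ages at that time, each against its own no-serum wells.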